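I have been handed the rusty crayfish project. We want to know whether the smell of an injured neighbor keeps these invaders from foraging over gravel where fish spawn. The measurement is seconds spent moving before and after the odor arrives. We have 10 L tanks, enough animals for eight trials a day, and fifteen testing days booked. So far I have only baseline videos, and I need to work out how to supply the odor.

Each score will come from one crayfish reacting to chemicals washed from another's wounds, so it depends on the donor as well as the subject. If I kill a donor every morning, I will use fifteen and be unable to separate donor differences from day differences. One frozen pool would solve both problems.

Northern crayfish rinse stays active for about a month frozen and tolerates heavy dilution. Reports on freezing are mixed, though, and mine is another species. I will first compare fresh rinse, frozen rinse and water at my intended dilution, since a saturating dose could conceal damage. Without fresh rinse, I could not tell freezer damage from a failed assay.

If that works, I will proceed as follows.

1. I will chill three donors, including both sexes, for ten minutes and kill them by midline splitting, without chemical anesthetics.
2. I will cut across both claw palms and three abdominal joints, flushing each cut face with 10 mL of water to get 100 mL per donor.
3. I will filter and pool everything, then immediately freeze fifteen 16 mL portions, plus spares, at −20°C.
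4. Each morning I will thaw one, make it up to 160 mL, and discard whatever remains after about 3.5 hours.
5. I will release 20 mL within about 5 cm of the subject. Exposure is 1 donor/L × 0.020 L ÷ 10 L, or 0.002 donors per liter.

A resting animal cannot slow down, so I will add food odor before both five-minute observations and require 30 seconds of baseline movement. My score is (after − before)/before, which active cue should push below the water score. Water controls will run throughout so that I can notice fading. I will avoid refreezing and finish within a month, since longer storage is untested.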